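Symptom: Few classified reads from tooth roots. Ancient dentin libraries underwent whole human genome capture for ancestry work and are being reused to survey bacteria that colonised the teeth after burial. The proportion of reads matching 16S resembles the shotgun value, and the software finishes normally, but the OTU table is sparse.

Likely explanation: Capture can reduce OTU assignment while leaving apparent 16S abundance intact, so alignment counts overstate usable data. Calculus can lose about half, even below 1% human and with lengthened human fragments. Dentin can lose more.

Action: Multiply captured 16S counts by the shotgun assignment rate, then by 0.15–0.3 for dentin or 0.5 for calculus. These factors are provisional, so verify them with matched uncaptured aliquots. Calculus generally keeps similar phylum proportions. For dentin, confirm agreement at equal assigned depth, and omit libraries with too few reads.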